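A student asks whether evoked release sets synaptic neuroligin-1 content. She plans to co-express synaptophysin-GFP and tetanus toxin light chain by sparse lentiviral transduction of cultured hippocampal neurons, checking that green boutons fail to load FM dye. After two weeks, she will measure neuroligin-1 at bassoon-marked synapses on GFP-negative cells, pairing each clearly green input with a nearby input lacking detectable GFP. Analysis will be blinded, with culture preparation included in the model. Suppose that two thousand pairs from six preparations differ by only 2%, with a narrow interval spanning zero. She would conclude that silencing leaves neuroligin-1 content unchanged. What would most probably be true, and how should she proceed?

With that many blinded pairs and preparation in the model, noise is an unlikely explanation. Measuring on GFP-negative cells should limit postsynaptic effects of the construct, and it would be a coincidence for synaptophysin-GFP to cancel a real change exactly. The FM test shows that green boutons are silent. What she hasn't shown is that their neighbours release.

Could those be silent too? The light chain is an enzyme, so amounts far below what GFP would reveal can cleave much of a terminal's synaptobrevin. Weakly expressing neurons are one route, although with truly sparse integration they should supply a minority of inputs. Spread from expressing cells also seems unlikely without the heavy chain.

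But the viral stock delivers more than genomes. If the promoter is active in the packaging cells, they make light chain, and lentiviral particles and accompanying vesicles can carry cytosolic protein into target cells. Such particles greatly outnumber successful integrations, so sparse green labelling needn't mean sparse exposure. Two weeks might allow recovery, but neurons don't dilute protein by dividing, and tetanus blockade can be long lasting. Both members of each pair could therefore have been silenced for much of the experiment, giving just this tight null.

I think there is a substantial risk that she is comparing silent with silent, enough to make it my working reading, though I can't establish it from these data. Whether release sets neuroligin-1 content would remain open. Before concluding, she should measure evoked FM loading at GFP-negative boutons in transduced dishes against sister cultures never exposed to virus, both a few days after transduction and at two weeks. If loading is normal, her null stands for local differences in evoked release. If it is depressed, she should repeat the comparison using sparse plasmid transfection, confirming that the neighbouring inputs remain active.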